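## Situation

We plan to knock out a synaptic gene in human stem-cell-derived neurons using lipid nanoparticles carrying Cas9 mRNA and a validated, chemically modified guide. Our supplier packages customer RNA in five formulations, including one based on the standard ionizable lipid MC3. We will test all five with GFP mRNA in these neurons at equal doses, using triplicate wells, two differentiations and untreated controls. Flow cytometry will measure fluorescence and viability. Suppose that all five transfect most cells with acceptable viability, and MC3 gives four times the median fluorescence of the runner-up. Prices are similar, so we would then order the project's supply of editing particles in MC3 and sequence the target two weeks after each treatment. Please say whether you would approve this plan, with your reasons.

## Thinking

The screen measures delivery of GFP mRNA, whereas the purchase depends on editing, so the question is whether anything could separate the two rankings.

Chance is an unlikely explanation for a fourfold lead across triplicates and two differentiations. Toxicity and a small, very bright subpopulation can also be set aside, since viability is acceptable and most cells are transfected. Edits are known to accumulate slowly in nondividing neurons, but two weeks is a reasonable allowance for that.

The change of cargo is harder to dismiss. GFP mRNA is about one kilobase long, while Cas9 mRNA is about four and a half and must be packaged with a guide of roughly a hundred nucleotides. Lipid nanoparticles assemble around their RNA, so changing it can alter loading, internal structure and release from endosomes, to different degrees for different lipids. The MC3 editing particle would therefore be a particle that the screen never tested. Validation of the guide shows that it can direct cutting, and its modifications protect it from degradation, but neither shows that MC3 delivers enough of it together with intact Cas9 message.

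Could a fourfold margin absorb this uncertainty? It might, but brightness reflects the accumulation of a stable protein, while knockout requires enough Cas9 and guide to meet and disrupt just two alleles. All five formulations already reach most cells, so none has been excluded on access. If all supply enough editor, the choice is harmless. If the larger, mixed cargo is limiting, the order could reverse, and the planned sequencing would reveal poor editing only after the whole supply had been bought. MC3 may still win, but reversal is a substantial risk.

The bulk order should not be approved on fluorescence alone. Small batches of all five formulations should first be made with the actual Cas9 mRNA and guide, applied to these neurons at equal RNA doses, and sequenced at two weeks. The project's supply should then be ordered in whichever gives the most frameshift alleles at acceptable viability.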